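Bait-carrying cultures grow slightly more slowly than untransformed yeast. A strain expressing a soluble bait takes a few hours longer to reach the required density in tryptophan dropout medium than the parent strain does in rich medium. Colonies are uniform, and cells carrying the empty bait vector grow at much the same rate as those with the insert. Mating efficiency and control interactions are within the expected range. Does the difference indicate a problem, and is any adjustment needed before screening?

No, this is normal, and no adjustment to the bait is needed. Yeast grow more slowly in dropout medium than in rich medium because they must make more of their own nutrients, and cells that lose the plasmid stop dividing under selection. The informative comparison is bait against empty vector in the same medium, and those match. Uniform colonies and normal mating also argue against toxicity.

Go ahead with the screen, allowing for the extra hours:

- Start from a fresh, large colony, and inoculate about 50 ml of tryptophan dropout medium the evening before. Two cultures at different starting densities make it easier to have one ready on time.
- Harvest by density, at an OD600 of about 0.8 for a typical library mating, and concentrate to at least 100 million cells per ml.
- Keep the bait under selection until mating, since growing it in rich medium to save time allows plasmid loss.
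- Plate dilutions of the mating on single and double dropout media, so you can confirm an efficiency of at least 2% and a million or more diploids screened.

If your controls have not yet included the bait with empty prey vector on the actual screening medium, run that autoactivation check before thawing the library.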